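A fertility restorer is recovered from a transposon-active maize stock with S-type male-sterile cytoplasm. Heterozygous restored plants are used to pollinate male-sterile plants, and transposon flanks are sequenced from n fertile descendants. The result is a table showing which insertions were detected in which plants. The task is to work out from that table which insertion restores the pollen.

The natural first move is to keep only insertions found in all n plants, since only restored pollen functions. But that biology guarantees only that each successful grain carried some restorer. Loss of function at many loci restores pollen, and every cross selects for such new mutations.

Let u be the chance that a grain lacking the original restorer carries a new one. Original carriers make up 1/2 of the pollen and newly restored grains make up u/2. If they compete equally, the fraction of offspring lacking the original is e = u/(1 + u). These absences are real, so extra reads cannot repair them.

For independent exceptions, a strict filter loses the cause with probability 1 − (1 − e)^n. Allowing k absences retains it with probability

R(k) = Σ C(n, j) e^j (1 − e)^(n − j), summed from j = 0 to k.

This leads to the following procedure.

1. Choose the smallest k with R(k) above about 0.95. For n = 14 and an illustrative e = 0.04, R(0) is 0.56, R(1) is 0.89 and R(2) is 0.98, so require 12 plants. Among siblings, under 1% of unlinked insertions heterozygous only in the father will pass.

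2. Count absences throughout one pedigree branch as one possible event, because new restorers are inherited. Keep near misses alongside perfect matches.

3. Genotype larger families and confirm noncarriers by PCR. Use them to update e, which is poorly known.

4. Cross exceptions to known heterozygotes. For seed-lethal restorers in S cytoplasm, about half the kernels are defective if the mutations are allelic, which counts against the candidate. Normal kernels indicate another restorer. This test requires a seed phenotype.

5. Resolve linked insertions by pollinating a carrier with a normal-cytoplasm nonrestorer and scoring recombinants for roughly 50% starch-filled pollen.

6. Confirm the gene with independent alleles that restore fertility and fail to complement the seed defect.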